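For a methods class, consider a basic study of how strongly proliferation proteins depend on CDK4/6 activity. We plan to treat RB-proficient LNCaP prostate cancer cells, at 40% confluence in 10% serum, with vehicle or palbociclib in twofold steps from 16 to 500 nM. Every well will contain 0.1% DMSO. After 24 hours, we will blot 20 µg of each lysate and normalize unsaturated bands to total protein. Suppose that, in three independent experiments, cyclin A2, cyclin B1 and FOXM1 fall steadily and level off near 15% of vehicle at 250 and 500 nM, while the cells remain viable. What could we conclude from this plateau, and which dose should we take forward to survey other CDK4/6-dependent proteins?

My first thought is that 85% of each protein depends on CDK4/6 and the remaining 15% does not, since 100 − 15 = 85. But I need to ask what else would flatten the curve.

A detection artifact seems unlikely with unsaturated bands, total protein normalization and three experiments. DMSO is matched, the cells are viable, and subconfluent cultures in full serum should be cycling. RB proficiency means the drug has a working route to these genes.

Could the drug simply have stopped gaining effect on its target? That is plausible, but I haven't measured kinase inhibition, and a flat response at two doses doesn't prove it is complete.

Then I consider which cells supply the remaining protein. Palbociclib blocks passage through G1, while cells already committed generally continue through S and G2, where these three proteins are abundant. LNCaP cells cycle slowly, so some may not have finished dividing by 24 hours. More drug would not clear their protein any sooner. The residue could therefore reflect the harvest time, or a small subpopulation escaping arrest, and a pooled lysate cannot distinguish either from low expression in every cell. Nothing stated excludes these possibilities.

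The same reasoning limits what the decline means. These proteins fall whenever cells accumulate in G1, so their loss does not establish direct regulation by CDK4/6.

I would conclude that the 24-hour response is essentially maximal by 250 nM, without calling the remaining 15% CDK4/6-independent. I would take 250 nM forward, since 500 nM adds no visible effect, and I am fairly confident in that dose. My one precaution would be to include a later harvest, at 48 to 72 hours, because stable proteins could otherwise look independent. I expect the plateau to drop further by then, although I am only moderately sure.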